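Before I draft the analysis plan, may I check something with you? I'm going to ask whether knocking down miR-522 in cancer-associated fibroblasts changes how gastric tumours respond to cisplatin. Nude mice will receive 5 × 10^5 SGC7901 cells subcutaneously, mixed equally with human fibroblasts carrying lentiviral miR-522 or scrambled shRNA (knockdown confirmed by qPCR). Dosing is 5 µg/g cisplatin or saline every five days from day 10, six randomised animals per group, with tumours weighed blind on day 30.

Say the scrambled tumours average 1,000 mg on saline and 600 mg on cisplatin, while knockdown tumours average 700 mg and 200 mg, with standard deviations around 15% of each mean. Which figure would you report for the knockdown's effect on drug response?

I'd report the ratio of the two treated-to-saline ratios, which is about 0.48. In other words, knockdown roughly halves the fraction of tumour mass remaining under cisplatin.

Let me work through it. Scrambled tumours on cisplatin reach 600/1,000, or 60% of their saline weight. Knockdown tumours reach 200/700, or about 29%. So inhibition rises from 40% to 71%, and 0.29 divided by 0.60 gives 0.48.

It's tempting to compare 200 with 600 mg directly, but that includes the knockdown's own effect on growth, since those tumours are already 30% smaller on saline. If the two effects simply multiplied, I'd expect 700 × 0.60, or 420 mg, and you would be seeing 200.

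What about subtracting instead? Cisplatin removes 400 mg in one case and 500 mg in the other, which looks like little change. But tumours grow multiplicatively, and your standard deviations scale with the means, so proportions are the natural scale here.

I'd therefore specify a two-way ANOVA on log tumour weight, with the knockdown-by-cisplatin interaction as the primary result. With six mice per group and 15% variation, its standard error is roughly 0.15 × √(4/6), or 0.12 in natural log units. Back-transformed, that gives a rough 95% confidence interval of 0.37 to 0.61, comfortably below 1. Those numbers would support saying that the knockdown sensitises these tumours to cisplatin, and I'd show all four group means alongside.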